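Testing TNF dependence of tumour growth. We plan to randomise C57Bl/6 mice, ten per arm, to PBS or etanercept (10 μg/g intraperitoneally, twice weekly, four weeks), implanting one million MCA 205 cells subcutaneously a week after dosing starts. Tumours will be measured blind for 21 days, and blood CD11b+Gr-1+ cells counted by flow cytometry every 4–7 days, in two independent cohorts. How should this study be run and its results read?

My first thought is that etanercept, being a TNFR2 fusion, binds soluble lymphotoxin α3 as well as TNF. To mislead me, that ligand would have to supply much of the growth-promoting signal. In a myeloid-rich transplanted sarcoma, TNF is the much likelier contributor, and the membrane lymphotoxin α1β2 pathway is essentially spared. I would mention the second target without expecting it to overturn the reading.

I also wonder about antibodies against this human protein over four weeks. Roughly 200 μg twice weekly is a generous dose, so early blockade should be good, but I would save terminal serum to check exposure if the effect fades or is absent.

Finally, CD11b+Gr-1+ cells rise with tumour burden, so lower counts could simply follow smaller tumours.

I would run the study as planned, dosing through day 21, keeping bleeds small and equal, and comparing growth curves and absolute cell counts across both cohorts. Reproducibly slower growth on etanercept would support a TNF contribution to establishment or growth, since dosing precedes implantation. Lower myeloid counts, especially before tumour sizes diverge, would support an effect on their accumulation without proving that they mediate growth. Unchanged growth with confirmed exposure would argue against substantial TNF dependence.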